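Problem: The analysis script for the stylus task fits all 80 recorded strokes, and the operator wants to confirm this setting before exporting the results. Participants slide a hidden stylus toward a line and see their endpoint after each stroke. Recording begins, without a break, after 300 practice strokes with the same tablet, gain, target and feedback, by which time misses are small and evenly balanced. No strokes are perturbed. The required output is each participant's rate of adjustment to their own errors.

Diagnosis: Fitting a whole series goes wrong when it begins while the participant is still learning an unfamiliar mapping. The large, one-sided errors of that phase control the regression and lower the rate. In that case, you would grow a window backward from the final trial and retain the one whose robust mean error has the tightest confidence interval.

Here, that learning took place during the 300 practice strokes. Nothing changed when recording began, and the misses had already settled. The file contains no acquisition phase, so trimming it would only cost precision.

Action: Leave the setting as it is and use all 80 strokes. For each participant, fit e[t+1] − e[t] = b0 + b1·e[t] by robust regression, where e is the signed endpoint error. Export −b1 with its confidence interval and the trial range, along with the routine error plot.

As always, read the value as an index rather than the fraction of each miss corrected. Uncorrelated noise alone gives about one, so compare it with values from the same errors in shuffled order.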